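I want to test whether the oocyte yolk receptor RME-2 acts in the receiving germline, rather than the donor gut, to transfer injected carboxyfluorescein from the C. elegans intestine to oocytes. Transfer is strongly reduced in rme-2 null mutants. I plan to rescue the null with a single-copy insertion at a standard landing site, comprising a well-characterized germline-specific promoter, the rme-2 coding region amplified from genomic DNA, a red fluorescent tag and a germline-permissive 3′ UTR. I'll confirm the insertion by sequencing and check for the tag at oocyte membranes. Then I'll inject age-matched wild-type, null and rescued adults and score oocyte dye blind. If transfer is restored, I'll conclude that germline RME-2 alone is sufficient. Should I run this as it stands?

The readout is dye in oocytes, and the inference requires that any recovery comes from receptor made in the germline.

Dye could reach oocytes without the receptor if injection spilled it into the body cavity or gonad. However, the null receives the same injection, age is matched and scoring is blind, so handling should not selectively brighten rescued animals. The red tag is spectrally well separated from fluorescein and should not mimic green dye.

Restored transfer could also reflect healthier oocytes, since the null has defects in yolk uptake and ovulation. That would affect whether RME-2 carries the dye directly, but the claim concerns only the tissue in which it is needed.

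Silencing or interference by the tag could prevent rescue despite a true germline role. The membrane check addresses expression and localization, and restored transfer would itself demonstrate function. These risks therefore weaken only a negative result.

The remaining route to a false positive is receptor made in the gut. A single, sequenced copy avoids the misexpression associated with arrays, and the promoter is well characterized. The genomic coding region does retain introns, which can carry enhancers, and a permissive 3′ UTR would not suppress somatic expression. The issue is therefore whether the whole construct is germline-specific, and only its promoter has been characterized. The receptor's reputation as an oocyte protein cannot settle this, because the introns now sit beside a different promoter at a different locus, and unnoticed gut activity is the hypothesis being tested. None of the planned checks examines the intestine. Receptor made there would allow a successful rescue to be credited to the wrong tissue.

Such expression cannot be forecast from the parts list. It has simply been found experimentally that a single-copy, germline-promoter transgene carrying genomic rme-2 can also be active in the intestine. Intronic GATA sites may be responsible, but that has not been demonstrated, and little is known about how often other constructs behave this way.

The experiment should not be run as it stands. The coding region should be replaced with cDNA containing synthetic introns. Since the introns are only the suspected source, the new line should also have its intestinal red fluorescence compared with that of untagged adults of the same age, imaged identically. If the gut shows nothing above autofluorescence and dye transfer is restored, the result would support the conclusion that RME-2 in the germline is sufficient.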